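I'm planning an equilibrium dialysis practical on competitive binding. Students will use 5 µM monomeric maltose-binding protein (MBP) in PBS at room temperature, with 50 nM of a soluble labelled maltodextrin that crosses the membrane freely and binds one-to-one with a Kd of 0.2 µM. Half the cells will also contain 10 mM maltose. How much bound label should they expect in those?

You're setting a weaker competitor against a tighter ligand, which can leave more binding than expected when the ligand is crowded on a surface. On glycan arrays, MBP can remain on maltodextrins in 10 mM maltose, and the stronger competitor maltotriose is used to clear it. Dense spots and antibody-linked proteins probably tip that balance.

Your ligand, however, is dilute and dissolved, and meets one site at a time, so ordinary competition arithmetic applies. Maltose has a Kd near 1 µM and weakens the apparent affinity by 1 + [maltose]/Kd, or about 10,000-fold. The label's apparent Kd becomes roughly 2 mM.

Expect about 0.25% of the label in the protein chamber to be bound, against about 96% without competitor. Keep the 10 mM maltose, and have students sample both chambers at equilibrium.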